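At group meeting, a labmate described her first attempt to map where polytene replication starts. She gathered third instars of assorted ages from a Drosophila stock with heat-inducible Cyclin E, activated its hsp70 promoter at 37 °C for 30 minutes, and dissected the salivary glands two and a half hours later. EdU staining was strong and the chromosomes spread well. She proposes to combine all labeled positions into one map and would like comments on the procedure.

The combined map would include regions that replicate well after initiation. The chief cause is the 37 °C treatment, which delays S phase by different amounts in different nuclei. It blocks general transcription, and uneven release from that block is the likely explanation. Waiting two or three hours produces complete labeling without a shared stage.

The most valuable change is to lower the bath to 35 °C, keeping the 30-minute exposure. Transcription is then running again by the end of the pulse, and entry is compressed into some 20 minutes.

She should also restrict collection to larvae almost ready to pupate. Younger glands contribute their own S phases, whereas older ones are mostly quiet yet capable of another round.

For the repeat, she can confine the larvae beneath the water level in a humid tube with an air supply. After heating, they should recover at room temperature for 70 minutes to catch the leading nuclei, or 90 to have essentially all replicating. Dissected glands go into PBS containing 4 µM EdU for 7–10 minutes, then directly into fixative.

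Before mapping, she needs a series at ten-minute steps from 60 through 100 minutes, with unshocked larvae of matching maturity. The case for 35 °C is qualitative, proves neither mechanism nor optimum, and does not extend to other tissues or constructs. The timings apply to SuUR mutants kept at 18 °C.

She should settle on the earliest sample in which nearly all nuclei appear early. Initially, a few dozen puffs and decondensed sites shine against weak labeling, while compact bands stay blank. Stronger paired stripes develop afterward. Labeling limited to the chromocenter and thick bands probably marks the tail of a natural round.

Finally, she should verify important loci in natural early S phases and study late replication without induction. Past roughly three hours, the induced round apparently stalls in mid S phase and becomes difficult to separate from natural ones.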